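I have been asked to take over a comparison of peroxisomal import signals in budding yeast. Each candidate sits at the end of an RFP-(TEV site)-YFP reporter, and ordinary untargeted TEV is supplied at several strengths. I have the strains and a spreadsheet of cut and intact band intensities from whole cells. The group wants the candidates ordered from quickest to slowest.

My first instinct is to sort by intact fraction, but that treats the peroxisome as a refuge. Is it one? Pex5 delivers folded cargo with whatever is bound to it, which could easily include a protease. I cannot prove that happens, yet cuts made inside would flatten the spreadsheet enough to obscure an order of magnitude in import before cleavage. Deleting PEX5 would not settle it, since that removes import altogether.

What I need is the address of the piece that loses the signal. Diffuse RFP was released too early to be carried in, and peroxisomal RFP arrived while still attached.

I will book the confocal and cover a roughly hundredfold protease range at constant reporter expression. Cells lacking TEV should show red puncta, and all cells should show yellow ones. At a shared strength where both red pools are readable, I will take B as mean RFP within yellow puncta over mean cytosolic RFP, each minus background. Then I can sort by f = Bv/(Bv + 1 − v), the fraction imported uncut. My peroxisomal volume fraction, v = 0.0085, is borrowed, so I will label the values approximate.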